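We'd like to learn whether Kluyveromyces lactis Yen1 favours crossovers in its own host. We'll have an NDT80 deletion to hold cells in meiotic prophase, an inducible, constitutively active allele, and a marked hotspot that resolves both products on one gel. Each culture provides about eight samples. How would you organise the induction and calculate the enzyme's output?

Start by asking whether holding the cells also holds the pathway. Where substrate is continually replenished and converted, a new enzyme can displace the existing conversion, so neither raw totals nor differences from a control give its true yield.

Prophase-arrested S. cerevisiae ndt80Δ cells keep initiating breaks. Subtracting an uninduced culture there makes unbiased Yen1 appear crossover-specific, probably because it intercepts future noncrossovers. I'd suspect the same false bias in K. lactis, so spend one culture checking whether noncrossovers keep rising without induction.

If they do, let junctions build up normally and then disable break formation, for example by adapting rapamycin-driven anchor-away to Rec104. Find when junctions and products become constant, testing one hour first. Only then induce, sampling immediately and over about four hours, with a shutoff-only flask to verify the plateau. Your ratio is final minus starting crossovers, divided by final minus starting noncrossovers, all from the induced flask.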